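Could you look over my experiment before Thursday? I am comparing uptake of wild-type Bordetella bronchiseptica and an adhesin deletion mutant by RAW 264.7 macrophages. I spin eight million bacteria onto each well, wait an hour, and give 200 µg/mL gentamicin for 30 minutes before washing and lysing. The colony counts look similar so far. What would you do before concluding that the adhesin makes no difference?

First prove that your gentamicin kills every exposed bacterium. Genuine recovery may be around 800 per well, so rare external survivors could conceal a difference. Incubate eight million of each strain in medium alone with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate it all. Take the lowest dose that repeatedly yields nothing. Expect roughly 1 mg/mL, though the evidence is slim enough that your plates should decide. Then repeat the comparison without spinning, which helps cytotoxic strains rupture macrophages and lets the drug kill bacteria inside.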